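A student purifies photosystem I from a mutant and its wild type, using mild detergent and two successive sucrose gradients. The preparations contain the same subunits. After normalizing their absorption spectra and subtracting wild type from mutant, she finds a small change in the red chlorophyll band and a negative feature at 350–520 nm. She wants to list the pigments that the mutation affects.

Question 1: Does the negative feature establish that the mutant lost an integral carotenoid?

Answer: No. Extra loose carotenoid remaining in the wild-type preparation would look the same.

Question 2: What should she do next?

Answer: She should pass both samples through another gentle sucrose gradient in parallel, collect equivalent bands, measure and normalize identically, and superimpose the earlier and later difference spectra.

Question 3: Which features can she assign to integral pigments?

Answer: Only those that retain their shape and size and exceed wild-type variation qualify. A carotenoid signal that disappears while the red change remains reflects loose pigment.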